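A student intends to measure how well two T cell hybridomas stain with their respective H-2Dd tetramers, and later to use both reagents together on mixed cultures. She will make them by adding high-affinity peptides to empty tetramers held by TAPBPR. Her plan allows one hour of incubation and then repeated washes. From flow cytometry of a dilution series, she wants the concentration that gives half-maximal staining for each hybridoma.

Question 1. What should she expect from this schedule?

She should expect tetramers that still carry TAPBPR, because washing does not remove it after so brief an incubation. Half-maximal staining takes about 2.5 times more reagent than with overnight loading, so her values would partly reflect the preparation. That figure rests on one peptide, and the time hers need is not established.

Question 2. How should she prepare and check the reagents?

She should incubate overnight, for example at 4 °C with a tenfold molar excess of peptide, then block with biotin and wash each tetramer separately. On SDS-PAGE, the TAPBPR band seen in a no-peptide control must be missing from her samples. She can then titrate beside refolded and irrelevant-peptide tetramers.

Question 3. Does a clean gel allow her to combine them?

It is not sufficient, since TAPBPR is catalytic and binds loaded H-2Dd. She should offer a sample of each washed tetramer the other peptide, and test it on the other hybridoma. She should combine them only if the gel is clean and neither sample stains.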